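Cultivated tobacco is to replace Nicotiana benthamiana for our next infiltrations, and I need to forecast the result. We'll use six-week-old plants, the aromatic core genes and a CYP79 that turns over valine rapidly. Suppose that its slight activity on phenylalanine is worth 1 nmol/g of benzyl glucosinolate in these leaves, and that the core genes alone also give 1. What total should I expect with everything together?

To answer 2, I'd have to believe that two contributions keep their separate sizes when they run through the same steps at once. A large new flow through those steps may displace a small resident one, leaving the whole below the sum of its parts.

The large flow here is valine-derived oxime, and the resident one is presumably tobacco's own oxime. In N. benthamiana, very active CYP79s can eliminate detectable background, with competition a possible but untested reason. For cultivated tobacco I can only suspect the same. My forecast is therefore between 1 and 2 nmol/g, provided that host production doesn't rise. At the low end, the leaves would match the control even though the enzyme made everything, and subtraction would report no phenylalanine use.

So I need to find out whether this host's background survives an active CYP79. I'll add a treatment with CYP79D2, which uses valine and isoleucine, holding the core genes and each strain's dose constant. If tobacco behaves like its relative, benzyl glucosinolate should fall there. Either way, I'll present unsubtracted amounts beside both controls and the detection limit, and follow up a control-sized signal in microsomes fed only phenylalanine. The forecast applies to the aromatic genes, so any ranking of substrates must wait for a run with the aliphatic ones.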